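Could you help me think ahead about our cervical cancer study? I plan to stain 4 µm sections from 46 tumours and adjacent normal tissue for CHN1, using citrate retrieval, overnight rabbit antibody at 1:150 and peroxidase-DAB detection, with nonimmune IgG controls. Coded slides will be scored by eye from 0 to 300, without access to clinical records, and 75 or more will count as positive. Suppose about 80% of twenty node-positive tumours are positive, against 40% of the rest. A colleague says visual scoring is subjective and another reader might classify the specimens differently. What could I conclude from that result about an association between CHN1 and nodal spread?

CHN1 must survive fixation, be exposed by retrieval, bind antibody and generate DAB before it becomes a score. Some epitope will stay masked, and some colour may be background, which the IgG controls help reveal. These errors could create an association only if they tracked nodal status, and nothing described suggests that the groups are processed differently.

At the last step, colour becomes a category, and another reader could indeed move specimens near 75 across the threshold. However, a reader without clinical information should make similar errors in both groups, which tends to weaken an association. The supposed result is about 16 of 20 against 10 of 26. A few unfavourable reclassifications could remove statistical significance, but erasing the gap would take roughly eight node-positive tumours all moving the same way.

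The result would support an association between CHN1 staining and nodal spread in this series, with an odds ratio of roughly 6, a wide 95% interval of about 1.7 to 25, and a P value near 0.01. Subjective scoring could alter the exact percentages but is unlikely to explain the difference. The finding would not establish that CHN1 causes spread or predicts it independently of stage.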